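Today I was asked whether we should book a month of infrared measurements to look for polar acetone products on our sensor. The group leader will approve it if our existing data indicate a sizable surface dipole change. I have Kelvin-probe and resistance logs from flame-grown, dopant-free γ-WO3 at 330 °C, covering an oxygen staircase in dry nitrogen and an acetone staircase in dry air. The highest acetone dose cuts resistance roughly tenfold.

A quick subtraction could invent the very dipole we would spend a month hunting. In Δχ = Δφ − m_ref·kT·ln(R/R_air), a reference slope too low by 0.3 creates a false affinity decrease of about 36 meV over our tenfold drop.

The oxygen staircase cannot be presumed to supply that slope. This kind of WO3 can trace a non-monotonic path of resistance against work function, conceivably because some oxygen adsorbs molecularly. That picture is poorly established, so I'll inspect our logs. Do R and φ each rise with oxygen and recover? Is ln R linear in φ? Any "no" means I leave those data unfitted.

Next I'll fit just the acetone staircase, where oxygen stayed constant, to ln(R/R_air) = Δφ/(mkT), taking kT as 52 meV. If it is straight, its slope tells me more about transduction than a failed oxygen reference can, although proportional dipoles could be buried in it.

Unless I can validate m_ref independently and justify an unchanged bulk, I'll present Δχ across plausible slopes. If that range includes zero, I'll say these logs neither establish nor exclude a dipole change, and suggest a short infrared pilot.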